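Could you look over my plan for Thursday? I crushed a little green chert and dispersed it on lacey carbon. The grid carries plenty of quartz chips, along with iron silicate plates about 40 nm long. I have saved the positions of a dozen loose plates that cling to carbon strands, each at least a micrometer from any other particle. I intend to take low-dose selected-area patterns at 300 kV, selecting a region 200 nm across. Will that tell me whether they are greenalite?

Yes, your plan suits these plates. Low-dose patterns become misleading when a plate is still enclosed in crystalline quartz, which dominates the signal and rediffracts the mineral's beams into extra spots. In that case you would irradiate until the quartz lost its crystallinity. Crushing has freed your targets, and the carbon adds only diffuse scattering, so keep the exposure low.

Start by calibrating on a thin quartz chip, using its 4.26 and 3.34 Å reflections. Then return to a saved position and tilt until the plate is edge-on, making sure that no chip swings into the selected region. Set the camera length and beamstop so that you can separate spots 0.43 nm⁻¹ apart. Record with spread illumination, as a fully focused probe can damage greenalite.

Take the reciprocal of each spot's distance from the center to get its spacing, and index the angles too. Look for both the 7.2 Å basal repeat and the roughly 23 Å superlattice, since related layer silicates share the former. Repeat on several plates, and finish with X-ray spectra to confirm their composition.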